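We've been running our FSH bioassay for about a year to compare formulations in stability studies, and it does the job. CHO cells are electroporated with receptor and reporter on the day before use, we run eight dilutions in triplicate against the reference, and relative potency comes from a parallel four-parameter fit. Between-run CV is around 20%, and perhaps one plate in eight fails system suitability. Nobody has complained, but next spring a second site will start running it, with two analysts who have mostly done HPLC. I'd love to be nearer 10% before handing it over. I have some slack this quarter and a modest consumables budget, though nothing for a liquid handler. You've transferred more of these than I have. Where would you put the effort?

I'd put most of it into replacing the per-run electroporation with a frozen, thaw-and-use cell bank. Fresh transfection is probably your largest variable, and it is the step HPLC analysts will find hardest to reproduce.

Electroporate at scale, pool, allow overnight recovery, and freeze single-use vials in 10% DMSO at about 1 °C per minute. Store them in vapour-phase nitrogen. Compare a pilot batch with fresh cells for window, slope and EC50, then bank enough for both sites for a year or two. A stable clone is better if the assay will run for many years, but could consume your whole quarter.

Relative potency should cancel much of the cell variation, so I'd also tackle what differs between sample and reference:

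- Tighten the dilutions. Use single-use reference aliquots, low-binding plastic, 0.1% BSA in the diluent and transfers of at least 20 µL. Prepare independent dilution series, since triplicates from one series hide its error.
- Check for position effects by dosing a whole plate at the EC50. Interleave sample and reference, and avoid the outer wells if they drift.
- Place the eight doses so that roughly two sit on each plateau and four on the slope.
- Report the geometric mean of independent runs. At 20% per run you need four to reach 10%, whereas at 14% you need two.

Start by spending a day on last year's data, sorting potency and failures by analyst, passage, plasmid prep and reagent lot, as that may reorder these priorities. Once the changes are in, test samples at 50, 100 and 150% potency over about six runs, with a stressed sample to confirm you still detect degradation.

For the handover, train both analysts at your bench, particularly on thawing, keeping cells suspended and multichannel pipetting. Then run the same blinded samples at both sites with shared reagent lots, a locked analysis template and acceptance limits agreed beforehand.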